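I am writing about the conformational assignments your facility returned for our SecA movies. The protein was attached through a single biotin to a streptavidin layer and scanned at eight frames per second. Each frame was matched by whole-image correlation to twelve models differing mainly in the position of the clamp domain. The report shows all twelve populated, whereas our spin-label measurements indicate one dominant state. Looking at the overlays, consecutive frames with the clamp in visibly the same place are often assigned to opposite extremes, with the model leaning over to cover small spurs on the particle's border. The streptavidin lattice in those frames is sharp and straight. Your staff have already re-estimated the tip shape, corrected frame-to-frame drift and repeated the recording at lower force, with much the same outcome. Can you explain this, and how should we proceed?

The likeliest explanation is that SecA wobbles on its single biotin tether while being scanned, and our fitting mistakes that motion for clamp movement. Each frame is built line by line over 125 ms, so a brief swing leaves a spur on the particle while the fixed lattice stays sharp. Whole-image correlation then rewards whichever model can lean over to cover the spur, outweighing the small clamp signal. Tip, drift and force corrections would not remove this, nor would restricting tilt alone. Please set the twelve populations aside, as they are not evidence against your spin-label result.

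I suggest proceeding in this order, starting with the existing movies.

1. We should refit about 50 problem frames with the spurs masked. If the jumps disappear, the spurs are responsible. Motion should give spurs one or two scan lines thick on varying sides. Tails consistently on the downhill side, reversing with scan direction, would instead indicate feedback lag, which needs retuning or slower scanning.

2. We should simulate frames line by line, displacing each line afresh from the starting pose. Start with Gaussian standard deviations of 0.9 nm laterally, 2.5 degrees in tilt and 5 degrees in plane, plus up to 0.3 nm of height noise. A single tether may need more jitter to match your frames.

3. We should then train a classifier and denoiser on these frames and their clean counterparts, using molecular dynamics snapshots spanning the clamp's range, so it learns to ignore spurs. Allow at least a million images and a few GPU-days, plus the dynamics. Assign the state first, then fit only that model's orientation to the denoised frame.

4. Meanwhile, we can align on the rigid body of SecA, restrict tilt to perhaps 10 degrees around the consensus, and score only a region covering all possible clamp positions. Averaging three to five aligned frames will help, at the cost of hiding brief states. Disturbed lines through that region can fool either method, so reject those frames by a fixed rule.

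5. Accuracy on real frames is uncertain, so as a control we should run each analysis on independent jittered simulations of one state. The original should scatter the assignments, while the revised ones should recover the input. Repeating this with a mixture checks that real minority states survive. Confused models should be merged, perhaps into two or three classes, with close scores left unassigned. On your movies, check that denoising preserves shape and tilts are plausible.

6. If too few frames remain, we should record again at 15 to 20 frames per second over a smaller area, ideally with a second biotin placed away from the clamp. Direct adsorption to mica avoids a new construct, but may bias the conformation.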